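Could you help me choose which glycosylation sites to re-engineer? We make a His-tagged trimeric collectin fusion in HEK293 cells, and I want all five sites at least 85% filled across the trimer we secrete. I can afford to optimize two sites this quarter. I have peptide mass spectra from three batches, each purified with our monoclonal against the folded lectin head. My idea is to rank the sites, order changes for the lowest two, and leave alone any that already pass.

Hold the order until you have ranked the sites in tag-purified trimer. Your fold-dependent antibody may enrich well-glycosylated molecules, adding roughly 20 percentage points or more even outside the head, so a failing site could appear to pass. Evidence is sparse, so test this directly. Split at least two independent harvests between the antibody and nickel resin, following nickel with size exclusion. Measure glycosylated over total peptide signal identically, and compare each site's gap with batch variation. Then choose the lowest two sites below 85% in the nickel-purified trimer.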